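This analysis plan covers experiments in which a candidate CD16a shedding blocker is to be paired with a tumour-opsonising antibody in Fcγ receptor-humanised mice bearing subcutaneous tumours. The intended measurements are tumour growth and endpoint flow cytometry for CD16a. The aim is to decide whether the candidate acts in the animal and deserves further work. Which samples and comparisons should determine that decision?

Every animal will contribute blood as well as tumour. A blocker can protect CD16a on circulating NK cells while the same combination reduces it on tumour NK cells and macrophages and still restrains growth. This is known for F9H4 with cetuximab in LLC1-hEGFR tumours. For other pairings it is a risk, which sampling both tissues will check.

Isotype, opsonising antibody, blocker and combination arms will each contain 7–10 mice. Using a non-competing CD16 clone, we will determine the CD16a-positive share of NK cells in each tissue. We will look for blood rescue only after showing that the opsonising antibody causes a loss against isotype, because some antibodies can raise CD16a instead. Rescue will count as systemic activity, without establishing blocked cleavage.

Before any conclusion relies on tumour values, blood aliquots will undergo tumour digestion with and without an ADAM17 inhibitor. Reduced CD16a or lost rescue will prompt revised processing. Otherwise, we will check tumour occupancy.

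Candidates will be judged on blood rescue and growth, and none will be dropped solely for low tumour staining.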